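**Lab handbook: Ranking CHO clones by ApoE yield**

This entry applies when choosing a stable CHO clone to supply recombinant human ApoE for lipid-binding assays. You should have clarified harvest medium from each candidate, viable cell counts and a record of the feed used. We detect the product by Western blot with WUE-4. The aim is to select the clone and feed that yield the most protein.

1. Incubate equal portions of each harvest with neuraminidase or buffer alone (37°C, one hour). WUE-4 under-reports sialylated ApoE despite denaturation, so direct blots could penalize clones or feeds that favor sialylation.
2. Add SDS only afterward, to keep the enzyme active.
3. Blot both portions together within the linear range. Confirm that extra enzyme adds no signal, because partial digestion leaves bias.
4. Rank yields by digested intensity, which better reflects amount.
5. Record digested/mock ratios for every harvest. The evidence comes from liver cells, so these ratios test whether it matters in CHO.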